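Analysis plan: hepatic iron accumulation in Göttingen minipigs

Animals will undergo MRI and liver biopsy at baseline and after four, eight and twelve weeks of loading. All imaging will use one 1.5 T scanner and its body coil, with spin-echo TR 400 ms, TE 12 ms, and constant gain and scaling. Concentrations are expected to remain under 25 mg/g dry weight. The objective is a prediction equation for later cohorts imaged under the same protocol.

The primary predictor will be undivided liver intensity, S, averaged over about 10 × 10 mm of a central slice, clear of vessels and artifacts. Normalizing to muscle is secondary because, with stable acquisition, short TR and this iron range, it may contribute more variation than it cancels.

We will fit ln(iron) = a + b × S as a mixed model, with a random animal effect and signal-dependent residual variance. Predictions will be reported as exp(a + b × S).

The same model will be fitted to the ratio of liver to a matching paraspinal region. Since existing evidence is narrow, both models will be assessed by withholding all visits from one animal at a time and plotting percentage differences from biopsy. The ratio will replace S only if it reduces residual scatter and prediction error below 25 mg/g. Rank correlation will not guide selection, as it can conceal differences in precision.

A phantom will monitor drift. Any change in hardware, gain or scaling will require a referenced calibration or relaxometry.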